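A bacterial sensor packed with the activator BjaR glows before its inducer arrives. The surplus activator turns on the reporter gene unprompted, so adding inducer makes a smaller difference. Translating much less BjaR restores the contrast, although more inducer is then needed.

In tobacco leaves, some damaging mutations in the immune receptor RPS4 look harmless when the whole receptor and its partner are overexpressed, yet they disable its isolated signalling domain. Excess protein possibly compensates, or the intact complex may signal differently.

Both assays use plentiful protein and blur a distinction, though abundance is the established culprit only in the first.

Exercise.

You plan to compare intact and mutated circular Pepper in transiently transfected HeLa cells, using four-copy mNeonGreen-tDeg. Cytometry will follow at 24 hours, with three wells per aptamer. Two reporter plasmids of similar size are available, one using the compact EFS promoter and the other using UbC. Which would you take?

Solution. The choice sets the abundance of the very protein whose regulation is being measured. A regulated protein in surplus tends to act without its trigger, drawing unlike conditions together. Reporter that escapes degradation would resemble BjaR working without inducer, and a damaged Pepper could pass as nearly functional, like the RPS4 mutants.

Take UbC provisionally. A tDeg reporter needs enough expression to be seen, but little enough to be cleared when unbound. In transiently transfected HEK293T cells, even EFS is too strong, apparently outpacing clearance. It leaves controls bright and gives about twofold activation, whereas UbC gives about tenfold and the weaker miniCMV about sixfold.

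The evidence is limited, and overshoot in HeLa is only a suspicion. Test both plasmids at 24 hours with and without intact Pepper. The one you keep should have nearly dark controls, usable signal and the higher ratio of mean fluorescence. If both controls glow, try miniCMV.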